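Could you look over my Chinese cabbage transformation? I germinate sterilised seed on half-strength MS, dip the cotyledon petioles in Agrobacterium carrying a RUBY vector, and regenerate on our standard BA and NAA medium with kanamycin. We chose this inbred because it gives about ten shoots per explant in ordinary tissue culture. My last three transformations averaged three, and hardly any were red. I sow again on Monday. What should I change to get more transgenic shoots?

Start with Monday's sowing medium: add 50 µM tenoxicam. Agrobacterium infection alone can cost you about half your shoots, even in a good inbred. Raising the donor seedlings on this immunity-dampening drug can give roughly 40% more shoots after infection. Adding it with the bacteria seems logical, but expect no benefit then or during shoot induction. Defences may need to be low before the bacteria arrive.

1. Germinate sterilised seed on tenoxicam, with a second lot on solvent alone. Leave the drug out of every later medium.
2. Cut off the cotyledons and dip the petioles for about two seconds in Agrobacterium at an OD600 of 0.2. Keep some uninfected to see what infection costs you.
3. Co-cultivate for three days in the dark at 23 °C.
4. Move the explants to shoot induction medium with BA, NAA, silver nitrate and an antibiotic against Agrobacterium. Hold BA constant and try your current NAA level plus several higher ones. Choose the winner on infected explants, because they can need more auxin than ordinary tissue culture suggests.
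5. Drop the kanamycin. It suppresses regeneration further, and RUBY already marks the positives.
6. Grow about ten explants per plate at 25 °C with 14 hours of light.
7. At 25–30 days, divide total shoots by explants for regeneration efficiency, and red shoots by explants for transformation efficiency.
8. Root and genotype the red shoots. Note which explant each came from, since neighbours may share one event.

Aim for three replicates of 50 explants for both tenoxicam and solvent. That check matters because the evidence for the timing is thin and covers only one dose. The expected gain is in total shoots, so your independent lines may not rise in proportion. Treat the dip and culture settings as workable starting values.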